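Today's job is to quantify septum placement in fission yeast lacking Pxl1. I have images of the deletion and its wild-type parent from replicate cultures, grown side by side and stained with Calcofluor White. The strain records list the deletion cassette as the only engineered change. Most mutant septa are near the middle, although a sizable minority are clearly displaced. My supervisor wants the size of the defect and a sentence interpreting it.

A rushed summary might call this defect an underestimate, and I would have no grounds for that. The warning belongs to strains carrying GFP-Bgs1, which partly suppresses sliding and septation defects in pxl1Δ and reportedly helps an rng2 mutant. In that background, a mild phenotype probably undersells Pxl1. My strains make ordinary Bgs1 and carry no fusions, and the fluorescence comes from a stain. The direct comparison is the right one.

I will measure each cell's length, L, and the distance from its septum to the closer end, d. The percent offset is 100 × (L/2 − d)/L. I will plot the offsets, find the share above 10% in each culture, and report mutant minus parent with a confidence interval across replicates. Cells with one septum and cells with several get separate counts.

It does not trouble me that most septa look central, since only about a third should cross that threshold in this mutant. I will state that Pxl1 contributes to septum placement and give the measured difference as it stands.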